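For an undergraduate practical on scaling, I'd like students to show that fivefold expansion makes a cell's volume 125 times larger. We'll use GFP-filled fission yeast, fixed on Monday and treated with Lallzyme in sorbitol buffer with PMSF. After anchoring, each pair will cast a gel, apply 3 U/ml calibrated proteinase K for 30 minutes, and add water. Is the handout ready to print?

Your recipe disables a contaminant and then relies on the bare minimum of an enzyme that does similar work. If the two ordinarily split the labour, the remaining one won't finish in time.

Lallzyme contains some protease, and blocking it before such mild proteinase K treatment gives undersized, misshapen cells. Even those reaching threefold would gain only 27 times their volume, and students would blame their arithmetic.

Remove PMSF from the handout, since that protease probably helps loosen the cells enough to swell. Keep them bright by stating that no detergent may touch them before wall digestion, and by having students add fresh glutathione to 0.05% in their gel mix. Rehearse the revised version once, looking for fivefold wider cells and nuclei, before you print.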